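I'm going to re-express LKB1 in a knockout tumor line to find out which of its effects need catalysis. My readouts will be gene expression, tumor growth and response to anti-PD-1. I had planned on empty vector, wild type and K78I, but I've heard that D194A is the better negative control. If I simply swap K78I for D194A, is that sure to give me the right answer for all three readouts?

No, although D194A is the right inactive control and you should use it. The evidence is firm for transcription, where D194A cells are closer to the knockout and K78I cells are closer to wild type. K78I reportedly retains about 10% activity, so its rescue cannot establish kinase independence. What D194A does to tumor growth or anti-PD-1 response has not been established. There is also a less likely possibility that it disrupts scaffolding that K78I preserves, in which case using it alone would mislead you. Keep both alleles and proceed as follows.

1. Make four lines, carrying empty vector, wild type, K78I and D194A. Lentiviral expression from EF1a at a multiplicity of infection below 1 is a workable setup. Compare the constructs at matched protein levels.

2. Probe each line for LKB1 and phospho-SIK. On the same blot, run a dilution series of wild-type lysate in knockout lysate to show your detection limit.

3. Compare each mutant with empty vector. Extra phospho-SIK in the K78I lane confirms residual activity. An unchanged lane can hide weak activity and is no reason to drop D194A. Should D194A be poorly expressed or increase phospho-SIK, fix that before starting the animal work. Without a blot, work on the assumption that K78I is partly active.

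4. Measure your three phenotypes and judge each by itself, because K78I can fail at growth suppression and still restore drug sensitivity. Interpret only the phenotypes that wild type rescues.

5. Wherever a mutant fails, check its localization and partner binding before attributing the failure to catalysis.

With those checks in order, take rescue by neither mutant as suggesting a need for more activity, and rescue by K78I alone as suggesting that its residual activity is sufficient. Reserve "kinase-independent" for the readouts that both mutants restore.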